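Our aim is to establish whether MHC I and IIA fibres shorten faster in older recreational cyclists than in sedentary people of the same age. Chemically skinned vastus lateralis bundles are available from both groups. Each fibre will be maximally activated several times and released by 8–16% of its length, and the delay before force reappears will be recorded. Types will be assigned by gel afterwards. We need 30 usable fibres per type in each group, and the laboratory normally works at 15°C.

The survival of skinned fibres during warm activation appears to depend on how they are held and moved. With glutaraldehyde-fixed ends, an initial activation at 15°C and oscillations of about 0.05% of length, both human types can usually tolerate three minutes at 37°C. In that setting, cooling or heavily oversampling merely to protect fast fibres is unwarranted.

Our releases are over a hundred times larger and are repeated across activations. Survival under nearly isometric conditions cannot be assumed for these slack tests, so we will follow the conventional procedure at 15°C.

1. We will mount each fibre in relaxing solution, set the same starting sarcomere length throughout, and measure fibre length and cross-sectional area.
2. We will activate to a steady plateau, impose a rapid release, and time the interval until tension begins to recover.
3. We will relax and re-extend the fibre, check its striations, and repeat until five release distances have been recorded.
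4. We will regress release distance on delay. The slope divided by fibre length gives unloaded shortening velocity in fibre lengths per second.
5. We will reject fibres that tear, lose more than 10% of their initial tension or give a clearly nonlinear plot.
6. We will identify myosin isoforms by gel and compare groups within each type, treating donor as a random effect.

The number mounted per group will be 30 divided by both the retained fraction and the scarcer type's share. The retained fraction will come from our own slack-test records. The share will start at roughly 0.35 for MHC I and be updated separately for each group, since cyclists may have a different mix.

Exclusions will be reported by group and type. Conclusions will describe shortening at 15°C, without assuming that any difference has the same size in the body.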